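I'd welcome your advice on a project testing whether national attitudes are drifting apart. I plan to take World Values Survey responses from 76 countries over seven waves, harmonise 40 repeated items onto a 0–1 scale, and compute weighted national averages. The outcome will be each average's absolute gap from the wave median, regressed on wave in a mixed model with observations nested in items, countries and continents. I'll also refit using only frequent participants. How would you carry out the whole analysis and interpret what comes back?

Let's start with what mixed models grew up on: field plots and livestock, where groups are reasonably independent once shared effects are included, and the measuring stick stays put. Do our countries have those properties?

They aren't fully independent, because neighbours share history and shocks that continents capture only crudely. But stable resemblance is largely absorbed by country intercepts, and leftover spatial correlation mainly affects the standard error rather than creating a slope. With a rough residual correlation of 0.1 to 0.2 in clusters of five neighbours, we'd inflate that error by about 20 to 35%. That could undo a marginal result, but hardly one four or five standard errors from zero.

Our measuring stick can move, because the median depends on who participates. Adding poorer countries could make affluent ones look more distinctive without anyone changing. That could rival the real trend, but the planned frequent-participant refit addresses it, provided we recompute the medians within that subset and check that its membership is steady over the waves compared.

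So we can go ahead. We align item coding, remove missing-value codes, rescale by the possible range, and calculate weighted means, medians and gaps. We fit wave with items crossed with countries, and countries nested in continents, allowing slopes to vary by item and country so that thousands of rows don't masquerade as independent trends. Then we run the refit and check the interval by resampling regional blocks of countries.

We report the slope as the change in gap across the survey period, beside the starting gap. A clearly positive slope of similar size among frequent participants means these countries are drifting apart on these items, and a negative one means convergence. If it vanishes in the refit, we suspect recruitment. The item slopes then show which attitudes are responsible, though not what caused them to change.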